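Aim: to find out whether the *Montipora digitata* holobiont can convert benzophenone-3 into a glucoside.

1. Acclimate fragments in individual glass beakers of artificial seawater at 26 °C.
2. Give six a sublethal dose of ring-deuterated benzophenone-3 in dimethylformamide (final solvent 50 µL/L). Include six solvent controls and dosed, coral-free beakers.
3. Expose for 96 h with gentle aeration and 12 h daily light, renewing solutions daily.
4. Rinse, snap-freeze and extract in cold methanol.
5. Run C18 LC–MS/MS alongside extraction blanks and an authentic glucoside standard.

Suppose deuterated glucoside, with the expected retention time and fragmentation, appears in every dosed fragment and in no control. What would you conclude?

The deuterium ties the product to the compound you added. Sunscreen contamination or a natural coral metabolite would not carry that mass shift along with the expected fragments, and ring deuteriums should be largely stable in seawater and cold methanol. Any exchange would weaken the signal rather than create it. The labelled product may elute slightly ahead of an unlabelled standard, which is normal on C18.

Could the glucoside have formed without the holobiont? Glucosylating a phenol ordinarily requires an enzyme and an activated sugar donor, so light, aeration and trace dimethylformamide are implausible causes. The dosed, coral-free beakers also argue against an impurity in the stock or production by the seawater alone. Formation during workup is unlikely after snap-freezing and cold methanol extraction. An adduct formed in the ion source would appear at the parent compound's retention time, while a larger conjugate breaking apart there would generally elute away from the authentic glucoside. Solvent controls and extraction blanks make carryover an unlikely explanation.

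Some benzophenone-3 will probably stick to glass, mucus or skeleton, and some product may be discarded at water changes, converted further or left unextracted. Those losses would matter for a yield or a rate, but they cannot produce a false detection. Likewise, the reaction could take place in the coral's cells, its algae or its associated microbes. That would undermine a claim about the animal's own enzymes, but all of these partners belong to the holobiont you set out to test.

I would conclude, with high confidence, that the *Montipora digitata* holobiont can convert benzophenone-3 into its glucoside under these exposure conditions. The risk of an artefact is small, and I would change nothing in the design. The result leaves open which partner is responsible, how much of the dose is converted and whether the conversion protects the coral.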